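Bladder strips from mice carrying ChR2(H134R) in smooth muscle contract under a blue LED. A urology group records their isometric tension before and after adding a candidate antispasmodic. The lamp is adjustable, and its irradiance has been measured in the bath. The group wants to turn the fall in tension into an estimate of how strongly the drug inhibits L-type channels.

Begin with the sources of calcium. ChR2 depolarizes the cell and opens L-type channels, but it also conducts calcium itself. Since force saturates, enough direct entry would make those channels dispensable.

Describe tension at intensity I as T = Tmax/[1 + (E/I)^s], with half-maximal intensity E and slope s. Complete L-type block gives a second curve with a larger midpoint, Eb. If, for illustration, the maxima are equal and both slopes are one, the removable fraction is

B = 1 − T(blocked)/T(control) = (Eb − E)/(Eb + I).

As I grows, B approaches zero. Thus a lamp set for maximal force can make a perfect blocker look inactive.

The procedure follows. Measure plateaus across roughly 0.01 to 7 mW/mm² with and without saturating nifedipine, fit each curve with its own parameters, and compute B from the fitted tensions. Test the candidate only where B is at least 0.95. Proton flow through ChR2 can also raise intracellular pH, so verify its stability before exceeding 0.1 mW/mm².

Direct entry is inferred from arterial pharmacology, so the bladder's own curves must establish whether a suitable range exists.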